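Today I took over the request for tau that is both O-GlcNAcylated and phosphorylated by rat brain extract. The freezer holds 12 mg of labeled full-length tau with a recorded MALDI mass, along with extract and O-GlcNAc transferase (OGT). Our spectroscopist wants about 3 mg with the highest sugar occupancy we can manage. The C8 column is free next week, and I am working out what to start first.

OGT goes first. I am tempted by the extra sugar that phosphorylated tau accepts, but even heavy phosphorylation gives only around 40% more. Meanwhile, a handful of phosphates is enough to stop C8 from enriching the glycosylated molecules, so even a mild extract reaction could cost me that option.

I will set up 0.8 mM tau, 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6, and leave it at 31°C for three days. After 15 minutes at 75°C and a spin, the supernatant goes onto C8, with 20–40% acetonitrile in 0.1% TFA over 25 minutes. MALDI will identify the best narrow cuts, at 203 Da per added sugar. The leftovers get lyophilized, exchanged into ammonium bicarbonate, lyophilized again and recycled through OGT and the column. I am budgeting for losing about two thirds overall.

The desalted pool meets the extract last, with 10 µM PUGNAc to block its O-GlcNAcase. Total phosphorylation should change little, although sites near the sugar may drop, so I will run unglycosylated tau alongside it.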